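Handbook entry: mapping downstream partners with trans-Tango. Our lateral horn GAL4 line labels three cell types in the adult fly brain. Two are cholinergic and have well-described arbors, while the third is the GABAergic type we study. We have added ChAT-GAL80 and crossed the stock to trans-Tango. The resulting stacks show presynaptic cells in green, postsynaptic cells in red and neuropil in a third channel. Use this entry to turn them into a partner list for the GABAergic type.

Most people would begin by crossing off both cholinergic types and calling every red cell a partner of the target. However, a cell that expresses ChAT is not necessarily silenced by ChAT-GAL80. Repression can work in one group and fail throughout another, probably because GAL80 and GAL4 levels differ among cells. Any group that escapes adds its own fibers and partners.

1. **Put all three types on the scoring sheet.** Remove one only when counterstained brains show that it lacks the green reporter. This matters most, because the signal of a type you have stopped looking for gets credited to the target.

2. **Identify every green soma in each brain.** Use position together with markers such as anti-GABA and anti-ChAT. One negative stain is weak evidence of identity, and labeling can vary among animals.

3. **Trace any remaining cholinergic cells first.** Their known anatomy tells you which fibers they explain. Keep a type under consideration even if one typical branch is missing, since a branch can be too faint to see.

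4. **Give the leftover fibers provisionally to the target.** Leave inseparable overlaps unassigned, because exclusion works only where the arbors can be distinguished.

5. **Treat red cells from mixed brains as candidates.** The red signal does not record which green neuron induced it.

6. **Repeat with an independent, narrower driver.** Inventory its somata too, since it may have extra cells of its own. Confirm the arbor, especially its endpoints, using a bright reporter such as 20xUAS-6xGFP if the line is weak. Then repeat trans-Tango and give most weight to partners that recur.

There is no general failure rate to apply, so check each new genotype. If the counterstains show that the target is labeled alone, steps 3 to 5 are unnecessary.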